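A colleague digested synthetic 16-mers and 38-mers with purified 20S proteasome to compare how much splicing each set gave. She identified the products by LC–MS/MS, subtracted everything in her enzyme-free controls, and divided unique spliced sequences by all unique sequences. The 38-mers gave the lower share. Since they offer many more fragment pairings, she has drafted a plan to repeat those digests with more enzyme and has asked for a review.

Her result runs in the expected direction, so she should reanalyze first. Products retaining a substrate end are about half spliced, against roughly 13% of internal products, and longer substrates add only interior. She should compare spliced fractions separately for products containing the first or last residue, in either partner, and for the rest. Her controls can also miss synthesis impurities that mimic splicing once digested. She should search undigested stocks for faulty precursors, exclude products sharing their junctions, and confirm key products with independently synthesized substrate.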